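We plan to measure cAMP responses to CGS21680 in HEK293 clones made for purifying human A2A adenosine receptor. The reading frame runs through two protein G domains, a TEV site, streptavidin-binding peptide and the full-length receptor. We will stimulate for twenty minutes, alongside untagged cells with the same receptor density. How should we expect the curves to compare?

Spare receptors might flatter one line, but equal densities make your comparison fair. You are also relying on a labelled molecule to behave like its original, and attachments can alter interactions. Mass-tagged phosphopeptides, for example, can escape an enrichment tip that holds their unlabelled counterparts.

For obstruction to matter, though, the attachment must interfere with a contact that the response needs. On A2A's long cytoplasmic tail, this cassette probably does so with Gs, and agonist potency falls about 20-fold while antagonist affinity stays normal.

Your reading frame puts it before the receptor, on the extracellular N-terminus. For human A2A in HEK293 cells, that arrangement signals like wild type, even though the N-terminus is short and has no signal peptide. Keep the construct and run your usual concentration range. Expect similar maxima and an EC50 ratio near one, within the variation between clones.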